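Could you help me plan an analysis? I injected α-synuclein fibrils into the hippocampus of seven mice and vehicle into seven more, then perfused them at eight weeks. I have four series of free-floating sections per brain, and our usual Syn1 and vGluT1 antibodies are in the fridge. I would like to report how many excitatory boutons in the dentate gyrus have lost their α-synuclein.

Order a C-terminal α-synuclein antibody, such as Syn9027, before you begin. Syn1 recognizes residues 91–99 at the edge of the fibril core, and aggregation may conceal that site. A bouton could then score negative while still holding protein.

For every mouse, stain one series for vGluT1 and Syn1, and its neighbor for vGluT1 and the new antibody. Use a third to confirm pSer129 pathology. Outline boutons from vGluT1 alone, check their density, and measure background-subtracted α-synuclein inside them. Give each antibody a cutoff from its own negative control, and apply it to both groups.

Average by mouse, then report each antibody's percent intensity loss, 100 × (1 − seeded mean / vehicle mean). Put the positive fractions second, because they can diverge widely even when intensity losses are close. Check that they match in vehicle mice and see how they move with the cutoff.

If both stains dim, you have support for depletion. Any extra Syn1 loss may be masking, although that explanation is unproven, so avoid describing those boutons as empty.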